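One sugar chain, sitting beside the receptor-binding site of HIV's envelope protein, can keep an antibody from landing. Cells covered in that protein then hardly stain, and you might decide that they hardly make it. Use an antibody against another patch, and there it is.

Electron microscopists have a related puzzle. Certain antibody fragments appear on lone envelope subunits, but never on the closed assembly of three. Probably the neighbouring subunits cover the site, because a version that opens more readily can be seen intact with fragments attached. In both cases, the target is there and the binder apparently can't reach it.

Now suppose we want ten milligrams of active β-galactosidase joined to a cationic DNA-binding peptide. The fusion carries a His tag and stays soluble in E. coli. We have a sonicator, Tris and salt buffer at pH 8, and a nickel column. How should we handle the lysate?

Again we are trusting a binder to find one small patch in crowded surroundings. For antibody, read nickel, and for the patch, read the tag. The obstruction might be host proteins or other copies of the fusion, though nobody has established which, if either. Load immediately, and much of our enzyme may go down the drain.

The analogies won't give you the recipe, which is an empirical one. Before centrifuging, add one volume of 2% sarkosyl to nine of lysate. Mix gently at room temperature for 15–18 hours, since shorter or colder treatments haven't been validated. Spin, filter, load and wash, then elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl. Dialyse the detergent away and confirm the specific activity, which this enzyme should retain.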